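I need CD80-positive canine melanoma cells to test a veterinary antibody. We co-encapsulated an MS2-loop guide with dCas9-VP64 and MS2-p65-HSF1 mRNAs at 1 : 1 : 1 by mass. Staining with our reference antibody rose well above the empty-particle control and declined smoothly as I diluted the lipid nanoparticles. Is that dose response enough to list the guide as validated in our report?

It is inconclusive. Overabundant MS2-p65-HSF1 (MPH) can induce expression without targeting, and that effect would also fade on dilution. Reformulate the RNAs separately, taking 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide) as a tentative mass ratio borrowed from T cells. For 100,000 cells, hold dCas9-VP64 at 80 ng and guide at 100 ng while testing zero and 0.1 to 100 ng MPH. Duplicate the series with a scrambled MS2-loop guide. Report targeting minus scrambled percent positive at the lowest MPH dose that nearly maximises it while leaving scrambled cells near baseline.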